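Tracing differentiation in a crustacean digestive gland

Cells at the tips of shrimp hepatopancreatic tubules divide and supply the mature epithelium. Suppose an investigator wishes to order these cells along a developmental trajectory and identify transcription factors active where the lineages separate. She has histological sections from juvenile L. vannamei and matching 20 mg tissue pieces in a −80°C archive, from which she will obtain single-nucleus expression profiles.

The trajectory depends first on the extraction buffer. Broken nuclei shed RNA, creating mixed profiles that can resemble transitional states. Conventional Tween-20 buffer invites such breakage here, since thawing has already liberated the nuclei and the detergent acts directly on them. Both detergent and lysis incubation should therefore be omitted.

Each piece is thawed in 1 mL of cold buffer (75 mM NaCl, 5 mM Tris-HCl at pH 7.5, 0.5 mM CaCl₂, 11 mM MgCl₂, 0.01% BSA). One minute of mincing is followed by half a minute each of P1000 and P200 pipetting. Debris is removed on successive 40 µm and 20 µm strainers, which are rinsed with another millilitre. The filtrate receives 3 mL of wash (the same buffered salts with 40 U/mL RNase inhibitor), is pelleted at 500 g for five minutes at 4°C, and is resuspended in 400 µL of wash.

This practice rests on qualitative observation, so a stained pilot should show smooth, unbroken nuclei before the archive is used.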